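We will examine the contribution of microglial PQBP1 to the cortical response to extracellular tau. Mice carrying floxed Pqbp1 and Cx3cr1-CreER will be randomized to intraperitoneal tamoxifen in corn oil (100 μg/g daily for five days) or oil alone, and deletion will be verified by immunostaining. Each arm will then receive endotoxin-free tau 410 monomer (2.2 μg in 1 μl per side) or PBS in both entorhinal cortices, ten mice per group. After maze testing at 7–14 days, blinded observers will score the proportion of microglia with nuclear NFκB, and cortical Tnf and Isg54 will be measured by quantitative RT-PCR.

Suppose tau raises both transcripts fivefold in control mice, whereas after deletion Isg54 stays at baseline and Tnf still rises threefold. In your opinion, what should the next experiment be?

Your two transcripts separate in a useful way. Isg54 mainly reports IRF3 and interferon signalling, whereas Tnf can be driven through NFκB by several receptors. Deletion removes all of the Isg54 induction but only about half of the Tnf increase above baseline.

Because only the deleted arm receives tamoxifen, I considered whether the drug could kill microglia and so weaken the response. Abolishing Isg54 induction that way would require losing most of the responding cells, which fits poorly with a threefold Tnf rise. Your regimen is a standard adult induction dose that is not expected to deplete microglia substantially, and any major loss would be obvious in the sections you are already staining. I would not attribute the result to it.

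The residual Tnf could instead come from microglia that escaped recombination, or from other cells in the cortex. Escapers would have to be numerous to supply half the response, and they should preserve some Isg54 induction too, so verified deletion makes that unlikely. Other cells, including recruited monocytes, are more plausible contributors, and your microglial nuclear NFκB scores will help to judge that.

The likeliest reading is that microglial PQBP1 is required for the interferon-type response to tau, while a parallel route supplies part of the Tnf. I would next identify that route. Challenge control and Pqbp1-deleted microglia with tau or PBS, with and without STING inhibition and, separately, TLR2/4 or MyD88 blockade, then measure both transcripts, secreted TNF and nuclear NFκB. Use tamoxifen-treated Cre-positive mice without floxed alleles as the source of control cells, and include a direct STING agonist to confirm that deleted cells can still induce Isg54. I expect STING inhibition to mimic deletion and add little to it, with TLR signalling the leading candidate for the remaining Tnf. If purified deleted microglia make no Tnf in response to tau, sort cortical cell populations after injection to find its source.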